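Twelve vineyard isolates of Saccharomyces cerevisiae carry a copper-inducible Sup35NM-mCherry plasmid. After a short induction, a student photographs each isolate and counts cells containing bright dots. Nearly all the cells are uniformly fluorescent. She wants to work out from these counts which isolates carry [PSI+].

Rescore the isolates with Sup35NM-GFP or Sup35NM-TagRFP-T, and accept negatives only if a known [PSI+] strain gives foci with the identical construct and induction. The reason follows from where the light originates.

A cell's fluorescence has three sources: aggregated fusion, A, soluble intact fusion, S, and soluble fluorescent fragments, F. The share of light available to form dots is A / (A + S + F).

In a prion-free cell, A is near zero. In a [PSI+] cell, existing aggregates recruit intact fusion, turning S into A. Provided F is small, dots distinguish the two states.

Now let a protease cut the fusion. Less intact protein remains to be recruited, so A falls. If the fragments fluoresce, F rises too. The share shrinks while the cell stays bright. Uniform fluorescence thus has two possible origins, and the student's counts cannot separate them.

This probably explains why [PSI+] strains usually look diffuse with mCherry, although the mechanism is unproven. The TagRFP-T fusion is also degraded, but its fragments appear to be dark, keeping F small. The known positive tests directly whether existing aggregates can be seen.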